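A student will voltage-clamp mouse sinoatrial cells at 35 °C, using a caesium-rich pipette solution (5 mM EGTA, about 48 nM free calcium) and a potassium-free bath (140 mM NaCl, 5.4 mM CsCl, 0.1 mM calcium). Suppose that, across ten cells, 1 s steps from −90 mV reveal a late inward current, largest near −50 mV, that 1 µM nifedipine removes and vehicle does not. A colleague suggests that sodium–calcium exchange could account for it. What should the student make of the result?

Let's start with what the exchanger would need to do. It carries inward current when it expels one calcium ion in return for three sodium ions, so it needs calcium on the inside. It could also look nifedipine-sensitive, because blocking calcium entry would remove its supply. The colleague's mechanism is therefore a reasonable one.

Now we put in our conditions. Internal calcium is about 48 nM, far below the micromolar levels that drive the exchanger strongly, and 5 mM EGTA holds it there. EGTA is too slow to suppress calcium right beside an open channel, but with only 0.1 mM outside, entry is greatly reduced, and so is loading of the sarcoplasmic reticulum. Even if every entering calcium ion were immediately exchanged, we would get one extra charge for each two that entered. In a sustained state, the exchanger would then carry only a third of the combined current, and competition from EGTA should make its share much smaller.

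What about basal exchange, independent of calcium entry? Nifedipine at 1 µM is not an effective exchanger blocker, so that component subtracts out. We would also expect it to grow at more negative voltages, whereas a maximum near −50 mV fits channels opening on depolarisation and then losing driving force. Rundown could mimic block, but the vehicle result argues against that.

So we should read this as a real, sustained, dihydropyridine-sensitive channel current, with exchange at most a minor contributor. It fits the sinoatrial sustained inward current associated with L-type channels, most plausibly CaV1.3 given the negative voltage range. Sodium is the likely main carrier in this bath, although these recordings alone establish neither the ion nor the isoform. If the student wants to establish the carrier, sodium replacement is the next step, but the present result stands.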